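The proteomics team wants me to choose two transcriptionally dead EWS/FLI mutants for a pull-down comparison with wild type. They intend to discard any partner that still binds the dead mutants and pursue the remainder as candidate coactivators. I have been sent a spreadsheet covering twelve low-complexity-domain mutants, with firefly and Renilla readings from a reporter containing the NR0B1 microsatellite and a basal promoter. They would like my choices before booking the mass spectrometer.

Picking the bottom two rows could give them partly functional proteins labeled as dead. Such mutants might still bind real coactivators, which the team would then discard. A mutant can be nearly silent on the isolated repeat and still reach wild-type activity on the native promoter, so this spreadsheet cannot justify the label.

First, I need a second reporter, with about 1.6 kb of the NR0B1 promoter, including the microsatellite and transcription start site, in a promoterless firefly vector. Its repeat allele must match the isolated one. I will make repeat-free copies of both as well.

Next, I will run all twelve mutants on both designs, with wild type, empty vector and an EWS-domain deletion, and blot to confirm comparable expression.

Within each reporter, F is firefly/Renilla over the same ratio for empty vector, and relative activity is (F_mutant − 1)/(F_wild-type − 1). The spread of deletion-control replicates marks the inactive range. The two scores stay separate, because an average would blur the distinction I need.

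Mutants working on both are active. Those working on just one are context-dependent and cannot serve as dead controls. Only those failing both are inactive in these assays and go on my shortlist. I will ascribe induction to the microsatellite only if its removal reduces that induction.

Then I will deplete endogenous EWS/FLI in Ewing sarcoma cells and rescue with the shortlisted mutants and representatives of the other classes. RNA sequencing will show the fraction of targets rescued and the size and direction of changes. My benchmark is wild-type rescue, which is itself incomplete. I need many targets because a mutant can restore some and miss others. Any claim about transformation needs a separate test.

The evidence for this discrepancy is slim, so my original picks may hold. If no mutant proves inactive, I will tell the team so before they book.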